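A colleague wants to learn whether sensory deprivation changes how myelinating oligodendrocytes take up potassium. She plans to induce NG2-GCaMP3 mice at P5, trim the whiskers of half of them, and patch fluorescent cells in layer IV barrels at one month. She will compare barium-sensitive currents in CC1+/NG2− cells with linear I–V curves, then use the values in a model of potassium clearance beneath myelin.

The detail that matters is that she will find her cells by live GCaMP3 fluorescence. Under these conditions, in at least one line of this kind, cells with her chosen profile have no myelin basic protein (MBP). They are probably oligodendrocytes partway through differentiation. Even a convincing effect of trimming could therefore give her model values from cells that have no sheaths. Waiting until three months would not help, since the cells lack MBP then too.

She should fill each cell with biocytin and add MBP staining, believing a negative only when neighboring myelin at that depth is labeled. Because the model requires myelinating cells, she should first examine matched sections from both groups for GFP+/CC1+ cells attached to MBP+ sheaths. If these are plentiful but missing from her recordings, she could try a reporter known to stay bright after maturation. If they are uncommon, she could try an independent label.

I recommend presenting the trimming comparison as one of putative differentiating oligodendrocytes picked by fluorescence, and fitting the model only to cells with demonstrated MBP+ sheaths.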